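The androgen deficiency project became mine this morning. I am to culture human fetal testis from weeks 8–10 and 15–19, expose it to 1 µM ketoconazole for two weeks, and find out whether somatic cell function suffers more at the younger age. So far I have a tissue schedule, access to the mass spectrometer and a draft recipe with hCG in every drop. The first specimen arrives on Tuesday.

A rushed experiment could conclude that the testis tolerates androgen loss when androgen had never fallen. The hCG in that recipe can mask ketoconazole's effect, probably by driving synthesis hard enough to offset an incomplete block. I will take it out. Even my older specimens should secrete enough without it for inhibition to show in pooled medium.

My base will be MEMα containing 10% fetal bovine serum, glutamine and pyruvate at 2 mM each, and insulin-transferrin-selenium, non-essential amino acids and penicillin/streptomycin at 1× each. It gets no LH either. From each fetus I will set up vehicle, 1 µM ketoconazole, 1 µM flutamide and a separate 1 IU/mL hCG group, holding DMSO at 0.1%. Flutamide tests whether receptor blockade gives the same downstream effects, and hCG shows that the tissue responds.

Each 1 mm³ fragment goes into a 40 µL hanging drop for 14 days. Every 48 hours I will replace the whole drop and add the spent medium to that fragment's tube, accepting that I lose any transient effects.

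After LC-MS/MS for testosterone and androstenedione, I will calculate percentage suppression as 100 × (1 − treated/that fetus's mean vehicle value) and run paired tests at each age. I expect testosterone to drop by about 70% early and about 30–45% later. Poor suppression would call for a dose pilot with cord morphology, cleaved PARP and BrdU, bearing in mind that 10 µM may damage cords.

Only then will I interpret secreted INSL3, AMH and inhibin B, which can change while staining looks normal. Unchanged hormones in older tissue could reflect either lower sensitivity or milder suppression.

The masking evidence is slim, and other groups' experience is mixed. I will use spare fragments for hCG plus ketoconazole and compare them with hCG alone.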